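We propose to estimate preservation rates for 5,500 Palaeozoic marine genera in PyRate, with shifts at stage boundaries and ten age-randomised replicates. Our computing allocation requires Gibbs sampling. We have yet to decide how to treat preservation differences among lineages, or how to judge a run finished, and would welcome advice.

The danger lies in judging a random search from the inside. Its internal diagnostics hold the starting point fixed, and so miss any uncertainty due to that start. In brain imaging, randomly initialised denoising can reorder pipelines on a rerun, although resampling participants from one run never reveals this. Your chain could similarly put tight intervals around rates that err in either direction.

Specifically, adding Gamma heterogeneity (-mG) to Gibbs sampling on large datasets can yield stable replicates with very different preservation rates, probably because mixing is poor. Omit it, since Gibbs then matches Metropolis-Hastings almost exactly, and acknowledge that lineage differences go unmodelled. Run at least 10 million iterations, require effective sample sizes above 200, and pool only after the replicates agree stage by stage.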